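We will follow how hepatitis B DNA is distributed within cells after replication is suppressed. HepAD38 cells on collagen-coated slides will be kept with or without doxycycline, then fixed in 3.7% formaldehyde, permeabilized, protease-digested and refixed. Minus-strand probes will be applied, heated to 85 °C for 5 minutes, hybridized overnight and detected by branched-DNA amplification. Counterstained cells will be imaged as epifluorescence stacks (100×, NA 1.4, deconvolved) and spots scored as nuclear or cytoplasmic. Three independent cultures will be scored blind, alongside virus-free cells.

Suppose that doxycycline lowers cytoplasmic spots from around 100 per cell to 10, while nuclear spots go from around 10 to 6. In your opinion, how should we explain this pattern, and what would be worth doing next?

The natural reading is that cytoplasmic viral DNA depends on continuing replication, while nuclear DNA is longer lived. Doxycycline shuts off pregenomic RNA from the HepAD38 transgene, so DNA-containing capsids are exported, degraded or diluted with little replacement.

Could the nuclear spots really be cytoplasmic ones lying above or below the nucleus? Axial resolution is roughly half a micrometre, against a nucleus several micrometres thick, so some spots near its surface will be misassigned. However, these should fall tenfold with the cytoplasmic pool. Even if all ten untreated nuclear spots were misassigned, only about one would remain after treatment, and you would be seeing six. Misassigning roughly 4% of cytoplasmic spots could explain the drop from ten to six, so that decline should not be read as a decay rate, but it cannot explain the persistence.

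The reading therefore holds: there is a real nuclear pool that largely survives suppression. It plausibly comprises cccDNA, some nuclear relaxed circular DNA and the integrated transgene, since heating makes double-stranded templates accessible to the probe.

The useful next step is to apportion that pool. Cells kept in doxycycline long term, without induction, will give the integrated baseline. Southern blotting of Hirt extracts, with and without T5 exonuclease, will identify cccDNA. A time course after adding doxycycline, with cell division tracked, will then show how long the spots above that baseline last.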